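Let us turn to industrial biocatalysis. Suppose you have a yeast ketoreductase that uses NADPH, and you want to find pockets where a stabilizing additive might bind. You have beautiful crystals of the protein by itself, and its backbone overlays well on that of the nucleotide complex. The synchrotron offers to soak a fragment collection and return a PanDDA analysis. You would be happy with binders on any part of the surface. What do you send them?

Send crystals grown with saturating cofactor. An empty nucleotide site can leave its loops floppy, even in beautiful crystals. PanDDA asks what makes each crystal unlike the rest, and those loops can drown out your fragments. You do not need that pocket, so fill it before crystallization. Divide the free cofactor concentration by itself plus Kd, and add enough to exceed 0.95. Support for this rule is still slim, so run solvent-only soaks first, and confirm that the cofactor stays bound and the loops stay quiet.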